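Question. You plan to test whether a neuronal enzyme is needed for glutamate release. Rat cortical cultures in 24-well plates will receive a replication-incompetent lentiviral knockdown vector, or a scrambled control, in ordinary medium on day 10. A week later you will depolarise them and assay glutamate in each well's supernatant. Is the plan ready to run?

Model answer. The readout pools all cells, but the treatment must get through their surroundings first. Wherever access is incomplete, untouched cells make a treatment look ineffective. Supplying a cell wall ingredient, for example, fails to rescue Vibrio natriegens bacteria deprived of its synthesis, possibly because they cannot import it.

Here the probable obstacle is the hyaluronan-rich matrix of maturing neurons. Vector alone leaves some transducible neurons unmodified, and their normal release would understate the enzyme's importance.

Add freshly dissolved hyaluronidase with both vectors and leave it for at least 48 hours. At 10–30 U/mL it increases transduction with no detectable rise in death. Because hyaluronan affects synaptic function, first compare 0, 10 and 30 U/mL, and adopt the highest dose that leaves control glutamate release unchanged.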